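At high doses, a cell-permeable form of the plant hormone abscisic acid weakly activates a receptor that was rebuilt to answer to another chemical. The binding site probably retains a little of its old preference. Engineering away a response seldom removes all of it, and a large input reveals what is left.

Exercise.

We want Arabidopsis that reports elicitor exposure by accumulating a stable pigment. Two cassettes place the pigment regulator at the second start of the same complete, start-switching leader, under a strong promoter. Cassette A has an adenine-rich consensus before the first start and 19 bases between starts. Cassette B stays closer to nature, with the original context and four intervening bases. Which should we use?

Solution. Both put the first start out of frame, but B relies on that edit alone, much as one might rely on the rebuilt receptor to ignore hormone. Plentiful transcript is the large input. Some ribosomes probably scan through to the second start, so B makes regulator at rest, and accumulating pigment could falsely report exposure. Lowering the input, as one does with hormone, would weaken the wanted signal too.

Choose A. It joins the frameshift to a strong Kozak context and a 15-nucleotide spacer, neither of which stops the leak alone. Although a stronger first start might seem likely to prevent switching, induction survives in the only leader tested, though yours may differ. Confirm that the junction has no extra start or early decoy-frame stop, then check mock and elicited plants by immunoblot.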